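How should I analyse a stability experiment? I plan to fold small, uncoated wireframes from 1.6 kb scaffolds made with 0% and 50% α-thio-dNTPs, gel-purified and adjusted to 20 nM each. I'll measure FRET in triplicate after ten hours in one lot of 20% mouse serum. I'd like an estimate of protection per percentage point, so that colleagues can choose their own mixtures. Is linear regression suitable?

Best answer. Most people would worry about lower PCR yield with modified nucleotides, but adjusting both scaffolds to the same concentration takes care of that.

The trouble is that you sample only nothing and a great deal. When an intervention does harm that grows with its strength, the best result can lie between those extremes, where a line through them cannot reveal it. Fly researchers use heat to switch on a gene that starts DNA replication, and 35 °C synchronises nuclei better than 37 °C, probably because recovery from the hotter shock is uneven.

Your thio share is the heat setting. At 50%, particles fold badly and are readily degraded, possibly because base pairing weakens. Your line would understate the benefit of modest substitution, and might persuade colleagues that it is useless.

Expect a hump instead. About a quarter of unmodified particles survive, rising to about half at 15–20%. By 35%, folding is impaired and survival is falling, well before PCR gives out. More staples bring no visible improvement.

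Run 0, 10, 15, 20 and 35% in triplicate, and compare them as separate groups. Finish each with DNase to establish the FRET baseline, and inspect folding by microscopy. Meanwhile, give colleagues 20% as their default, meaning 40 µM α-thio plus 160 µM normal nucleotide for each base.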